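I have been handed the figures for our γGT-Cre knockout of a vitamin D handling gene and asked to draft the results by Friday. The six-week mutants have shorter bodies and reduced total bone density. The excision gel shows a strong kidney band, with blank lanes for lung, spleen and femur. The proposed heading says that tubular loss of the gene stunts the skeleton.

A quick draft would credit the kidney while letting one femur vouch for every bone. γGT-Cre can recombine in spine when long bone is negative, and both my readouts include the spine. The evidence is slim, so I need to check our own animals. I will run excision PCR on spine from several mutants, inspect tails, and radiograph both genotypes for wedged or fused vertebrae. If the spine is positive, I will flag length and total density as potentially confounded and argue from excision-negative limbs and serum chemistry.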